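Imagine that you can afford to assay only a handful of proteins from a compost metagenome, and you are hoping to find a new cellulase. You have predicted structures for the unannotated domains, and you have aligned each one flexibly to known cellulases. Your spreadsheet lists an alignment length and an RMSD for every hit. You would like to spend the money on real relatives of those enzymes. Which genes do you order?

Don't order until you have replaced that RMSD column. Move fragments separately and even strangers resemble cellulases, bend penalties notwithstanding, so impostors climb your shortlist. Carry the N matched residues back to the unbent models, fit all their Cα atoms with one rotation and one translation, and take that RMSD, trimming nothing. Rank by RMSD minus m times N, lowest first, learning m from known relatives and decoys. Then look at the catalytic residues, because a shared fold might still fool this score, and kinship doesn't guarantee activity.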